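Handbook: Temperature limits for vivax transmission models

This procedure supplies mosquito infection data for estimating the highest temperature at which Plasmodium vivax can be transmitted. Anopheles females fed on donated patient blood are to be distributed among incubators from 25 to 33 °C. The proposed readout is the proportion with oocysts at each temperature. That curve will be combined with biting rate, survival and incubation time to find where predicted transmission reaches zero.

1. **Dissect salivary glands as well as midguts, especially above 28 °C.** Oocysts can appear in mosquitoes that never become infectious. In a laboratory pairing of Plasmodium falciparum with Anopheles gambiae, the share of oocyst-positive survivors gaining gland sporozoites falls from almost all at moderate temperatures to about one-seventh at constant 30 °C. Vivax may differ, but any comparable loss could put an oocyst-based limit too high.
2. **Space the hottest incubators one degree apart.** Wider gaps can hide a steep decline.
3. **Count oocysts at their expected peak, then examine 10–60 mosquitoes daily for sporozoites until prevalence plateaus.** Use the larger samples at the hot end, where positives may be rare.
4. **Fit both counts jointly at each temperature.** Give gland positives a binomial probability of O × C × F(t), where O is oocyst infection probability, C is the fraction ever converting, and F(t) is the share of those positive by day t. Provided infection leaves survival unchanged, this separates failure from delay.
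5. **Enter O × C as vector competence.** Take incubation time from F(t), and calculate the thermal limit with those inputs.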